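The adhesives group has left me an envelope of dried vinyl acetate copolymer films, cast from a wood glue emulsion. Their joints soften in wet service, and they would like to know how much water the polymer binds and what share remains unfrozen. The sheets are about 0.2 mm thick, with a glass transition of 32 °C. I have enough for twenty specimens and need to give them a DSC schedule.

What sets my schedule is how quickly water gets inside. If I add it at the moment of sealing, I may be scanning a mostly dry core. In acrylic latex films, that shortcut can hide the freezing bound peak and cost as much as half the bound water, even with temperature cycles.

I will record dry masses, then leave the specimens under plenty of deionized water for a week. That duration is borrowed from acrylics and is unverified for this glue, so I will weigh extras daily and compare a longer soak. I will also redry some, since glue may lose soluble material.

Once the wet pieces are weighed and sealed, I will run heat, cool, heat and cool between −60 and 60 °C at 5 °C/min, using the last leg. Peak heat divided by my stated crystallization enthalpy gives water mass. Taking free water from total water leaves bound water, and removing the colder peak's share leaves the nonfreezing part.

I will promise preliminary numbers in eight days, labeled with their soak time.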